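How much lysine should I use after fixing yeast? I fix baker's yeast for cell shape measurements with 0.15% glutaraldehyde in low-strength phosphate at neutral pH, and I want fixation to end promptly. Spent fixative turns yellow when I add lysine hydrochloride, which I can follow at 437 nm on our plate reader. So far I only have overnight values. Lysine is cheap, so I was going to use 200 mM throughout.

Compare several doses during the first half hour, because the biggest may react slowest. The hydrochloride raises salt along with amine, and salt apparently holds the reaction back. By morning the higher doses converge and the difference is invisible.

Spin out the yeast and dispense clear fixative into replicate wells. Add pH-adjusted lysine hydrochloride to 20, 50, 100, 150 or 200 mM, and verify that the mixtures stay neutral. Give extra 50 mM wells 150 mM NaCl. If these behave more like the 200 mM wells, salt is at least partly responsible.

Collect blank-subtracted A437 every five minutes, then at one hour and, with the plate kept sealed, at 24 hours. Apparent conversion is each reading divided by the plateau common to the high doses. Use whichever dose leads at the longest quench you can accept.

Around 50 mM is a sensible bet, but it is not well established across buffers. Wash the cells afterward and check that their shape stays stable. Yellowing is only a proxy, so a direct aldehyde test takes precedence.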